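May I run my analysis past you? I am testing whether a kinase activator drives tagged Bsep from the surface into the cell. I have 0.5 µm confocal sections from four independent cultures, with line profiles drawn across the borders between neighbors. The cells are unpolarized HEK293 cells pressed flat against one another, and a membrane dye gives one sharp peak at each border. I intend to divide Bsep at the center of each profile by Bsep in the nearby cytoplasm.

Your single dye peak marks two closely apposed membranes with no lumen between them, so the center of your profile really is membrane. Central readings become unreliable in thin slices through bile canaliculi, where they may sample either microvilli or open space. There, one measures at the flanking tight junctions instead. Your borders have no such cavity, so proceed as you intended. Subtract background, center a fixed narrow window on the dye peak, and divide its mean Bsep intensity by that of adjacent cytoplasm. Compare culture averages, expecting internalization to lower the ratio.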